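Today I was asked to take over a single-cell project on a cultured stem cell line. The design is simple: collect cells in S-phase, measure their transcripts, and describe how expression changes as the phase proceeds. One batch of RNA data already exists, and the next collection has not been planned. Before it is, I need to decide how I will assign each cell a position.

A cell's progress through S-phase is written in how much of its genome has been copied, while the transcripts accompanying that progress differ between cell systems. I therefore need DNA and RNA from the same cells in our next collection, including G1 controls.

Seurat's defaults will not substitute. They assign G1 whenever both scores are negative. I might have guessed that this would affect a quarter of a pure S sample, but in mouse embryonic stem cells it can affect most of it. The scattered S calls are then early cells, and the G2/M calls are late ones. I will not drop cells or question the sort on those labels alone.

I will correct binned DNA counts against the controls, call replicated bins, and compute 100 × replicated bins / analyzed bins. Using cells at 10–90%, I will fit smooth expression curves and build a diffusion map from the significant genes. This approach rests on very few lines, so I must check that the map follows replication and that Plk1 rises along it in our earlier batch.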